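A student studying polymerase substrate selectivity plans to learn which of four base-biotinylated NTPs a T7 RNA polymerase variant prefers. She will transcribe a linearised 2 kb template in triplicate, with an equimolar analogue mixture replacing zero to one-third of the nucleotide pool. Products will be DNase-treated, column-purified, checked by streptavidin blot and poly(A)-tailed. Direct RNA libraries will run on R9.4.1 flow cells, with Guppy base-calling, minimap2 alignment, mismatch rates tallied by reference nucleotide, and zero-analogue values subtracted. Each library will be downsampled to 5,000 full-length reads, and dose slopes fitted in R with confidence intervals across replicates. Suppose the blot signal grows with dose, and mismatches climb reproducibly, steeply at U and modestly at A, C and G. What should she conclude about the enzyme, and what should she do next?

I want to trace how an incorporated analogue becomes a mismatch before treating one as a measure of the other. The rising blot signal supports biotin incorporation, since column purification should remove most free nucleotide, although it cannot say which analogues went in. Subtracting the zero-analogue values deals reasonably with ordinary sequencing error, and expressing rates by reference nucleotide accounts for base composition. Leftover template is unlikely to matter after DNase treatment and direct RNA library preparation.

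The harder step is base-calling. Guppy was trained on natural RNA and has no model for a base carrying a linker and biotin. Comparing slopes assumes that each analogue has the same chance of producing a miscall, and I see no reason why it should. The attachment positions differ between bases, and so will the effects on current and motor movement. U is already readily confused with C on this chemistry, so a modest amount of modified U could produce many mismatches while an abundant modified purine is still called correctly or appears as a deletion. The zero-analogue sample cannot calibrate that, because it contains none of these bases.

The pore also senses about five nucleotides at once, so the modest increases at A, C and G could partly reflect neighbouring modified U residues. In addition, heavily modified molecules may stall and be missing from the full-length reads. These biases would recur in every replicate, so tight confidence intervals would not distinguish them from enzyme preference. A real preference for the U analogue remains plausible, but equal incorporation could give the same pattern.

She can conclude that the variant very probably incorporates at least one analogue in a dose-dependent way, but I am confident that ranking them from these slopes risks mistaking detectability for selectivity. Next, she should digest the purified, untailed transcripts completely to nucleosides and quantify them by LC-MS against standards, comparing each modified-to-natural ratio with the corresponding ratio supplied in the reaction.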